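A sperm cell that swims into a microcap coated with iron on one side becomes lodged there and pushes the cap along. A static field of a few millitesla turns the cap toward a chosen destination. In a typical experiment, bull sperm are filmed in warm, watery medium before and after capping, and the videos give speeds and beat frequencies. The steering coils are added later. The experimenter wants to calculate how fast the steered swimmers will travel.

Most people would reuse the capped speed, since a uniform static field supplies no propulsion. But speed equals beat frequency times distance per beat, v = f × d, and d depends on waveform as well as drag. The field restrains the head's side-to-side rotation, which probably reshapes the beat. At 5–10 mT, f barely changes while d rises by roughly 60%. It follows that v(guided) ≈ 1.6 × v(field-free). Evidence for this factor is limited, so check it by measuring v and f on one swimmer with the field off and on.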